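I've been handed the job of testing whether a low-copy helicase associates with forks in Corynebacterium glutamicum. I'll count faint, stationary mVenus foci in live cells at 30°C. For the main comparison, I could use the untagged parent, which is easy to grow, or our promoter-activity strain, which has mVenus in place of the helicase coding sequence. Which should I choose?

What does each option take away? The parent loses the whole fusion. Whenever a baseline lacks the machinery for making an observation as well as its subject, that machinery's side effects look like discoveries. Fly physiologists know this from the driver that turns on muscle transgenes, which can alter nerve-muscle transmission even without a transgene.

My equivalent is mVenus. Against the parent, any spots it made would be booked as bound helicase, and I'd overstate fork association.

In E. coli, free fluorescent protein from a low-copy promoter can appear as immobile, fork-like foci in about 30% of cells while untagged cells give under 1%. There's no known mechanism, and labs don't all agree. I can't assume it happens in my organism, but I need to check.

I'll choose the promoter-activity strain, after confirming that it keeps the same translation signals and has comparable brightness and growth. The fusion must exceed it across independent cultures. I'll also require a drop in verified non-replicating cells before invoking forks, and image replisome subunits of known copy number. If the two strains match, I'll report no binding detected at that sensitivity.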